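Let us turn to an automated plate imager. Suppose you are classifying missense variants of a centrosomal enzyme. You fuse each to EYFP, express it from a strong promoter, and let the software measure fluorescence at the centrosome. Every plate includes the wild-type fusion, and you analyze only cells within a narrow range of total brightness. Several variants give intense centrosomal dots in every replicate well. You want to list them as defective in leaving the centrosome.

Before you write that list, ask what all those wells share. They share EYFP, which can weakly associate with itself. A variant that becomes slightly more concentrated at the centrosome might be held there by its tag, while wild type never reaches that concentration. Your brightness gate matches whole cells and misses this local difference. More wells just reproduce it.

So reclone the hits and the wild type with an unrelated monomeric protein, such as mScarlet. Keep the same promoter, linker and tagged end, and verify that the new wild-type fusion works. Run both sets at comparable expression. Divide mean centrosomal intensity by mean cytoplasmic intensity, subtracting background from each, and ask whether the variant exceeds wild type under both tags by more than replicates vary.

Pursue the variants that do. Mark the others as likely tag artifacts. Red proteins can mislocalize too, so settle disagreements by staining the untagged variant, ideally at native levels. We do not know how often this happens, and self-association remains a proposed explanation, so test your own hits.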